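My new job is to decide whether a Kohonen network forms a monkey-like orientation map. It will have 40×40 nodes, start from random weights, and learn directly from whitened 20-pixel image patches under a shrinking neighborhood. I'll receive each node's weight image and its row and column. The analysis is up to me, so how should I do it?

Row and column are tempting axes, but they record only which nodes learned together. An ordering built on likeness can be smooth at every step and still double back over the same ground many times. If it does, groups that look separate will be interleaved on that ground.

For me, the ground is the image patch. The network might revisit one corner with a different orientation each time, and I would mistake its colored blocks for cortical domains. That is how topographic ICA behaves. I don't know that this network will, but I can't use its lattice as cortex without evidence of smooth retinotopy.

I'll therefore judge the map in visual space. I'll fit Gabors, set aside bad fits, and put an orientation-colored dot at every fitted center, with no blurring. For four, five and six orientation classes, I'll bin the centers at roughly one per bin and calculate their Kullback–Leibler divergence from a lattice. Ten thousand uniform random sets of the same size will give me a percentile. Anything ordinary or low counts against domains. If it's high, I'll shuffle orientation labels to check that I'm not just seeing all the centers crowd together.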